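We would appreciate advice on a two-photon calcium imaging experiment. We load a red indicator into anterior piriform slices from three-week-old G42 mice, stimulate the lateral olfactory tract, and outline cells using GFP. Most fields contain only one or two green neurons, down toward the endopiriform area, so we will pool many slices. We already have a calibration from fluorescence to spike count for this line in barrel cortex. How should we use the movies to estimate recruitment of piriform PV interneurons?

Establish which neurons you are imaging before pooling anything. Finding so few, so deep, suggests that GFP is selecting a different population from the one in barrel cortex. In piriform, expect G42 cells to have about six times the input resistance of local PV cells, broader spikes, marked adaptation and roughly a third of the maximum rate. Calcium movies will not readily reveal this, and more slices would only measure the wrong population more precisely.

1. Map the labeling. Count GFP cells by layer against PV immunostaining or sections from a PV-Cre reporter. Check whether the green cells themselves stain, because that is still an open question.

2. Patch some imaged cells. Choose increments from ΔI = ΔV/R. With resistance around 450 MΩ, use 5–10 pA for passive measurements and about 10 pA approaching rheobase. Sampling at 20 kHz handles their roughly 1 ms spikes, but go faster for fast-spiking controls.

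3. Patch green neocortical cells in the same dye-loaded slices. If those fire normally, loading damage or technique is an unlikely explanation for slow piriform cells.

4. Record piriform PV-Cre cells under identical conditions. For all groups, tabulate resistance, time constant, rheobase, half-width, maximum rate, sag, last/first interspike interval ratio and interval variability. Subtract each feature's overall mean, divide by its standard deviation, and cluster using Ward's method.

5. Let that comparison decide the mouse line. If the G42 cells form their own branch, as I expect, collect the recruitment data in PV-Cre mice with a compatible label and indicator. Describe your existing movies as responses of G42-labeled neurons.

6. Recalibrate locally by imaging during cell-attached recording. The barrel cortex conversion cannot be assumed to hold in another cell type.

My figures are rough guides from limited work in young mice, and sparse lines sometimes keep their usual physiology. Your own patch recordings will settle the matter for this preparation.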